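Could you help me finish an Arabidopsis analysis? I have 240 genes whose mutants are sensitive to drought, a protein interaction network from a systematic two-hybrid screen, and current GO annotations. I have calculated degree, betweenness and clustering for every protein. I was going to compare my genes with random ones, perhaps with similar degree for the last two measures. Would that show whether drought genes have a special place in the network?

It would only describe them. Drought genes probably concentrate in functions such as signaling, which have their own topology, and multifunctional genes tend to have more partners. Systematic screening and degree matching leave functional differences in place. Your essential control is non-drought genes with the same functional composition.

1. Take GO biological process annotations, including ancestors. Drop electronic annotations and those inferred from physical interactions, which would make the test circular.
2. Keep terms annotating at least n genes whose children each annotate fewer than n. Adjust n to get several dozen terms.
3. Restrict everything to annotated network genes. Remove drought genes and related stress-sensitivity genes from the control pool.
4. Draw a random set S as large as your remaining drought set D. Compute Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes carrying term t.
5. Propose replacing a random member of S with a random pool gene outside S, accepting only if the distance falls. Swapping is necessary because sampling term by term brings along each gene's other annotations.
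6. Stop at zero or after 100,000 proposals, confirming a plateau. Restart independently to obtain 1,000 sets, and also draw unmatched sets from the same pool.
7. Check that matched sets have much smaller distances than unmatched ones and reproduce your mean number of terms per gene. Inspect their overlap, since nearly identical sets give an unreliable null. Repeat with finer terms.
8. Plot your genes' quantiles against both controls across the interquartile range. At each quartile, estimate p as the fraction of control sets at least as extreme.

Report both comparisons. A difference that disappears is consistent with functional composition. One that persists goes beyond annotated functions, without proving causation. Experience with this approach comes from broad human disease sets, so let your two comparisons show how much it matters in plants. Unannotated genes and extra attention paid to individual genes remain unaddressed.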